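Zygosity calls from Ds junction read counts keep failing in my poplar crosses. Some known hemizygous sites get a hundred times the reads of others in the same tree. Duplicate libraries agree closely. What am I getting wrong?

You are treating read count as dosage, when it mostly measures how well each junction amplifies. Fragment length, GC content and mappability can easily produce hundredfold differences, swamping the twofold one you want. Those biases are the same in every library, which is why duplicates agree.

For the next attempt, use three-primer PCR at each site, with two flanking primers and one facing out of Ds. Aim for distinguishable products of about 200 to 600 bp. Hemizygotes give both the junction and empty-site bands, while homozygotes give only the junction. Check primers against both parents' haplotypes, since a poplar SNP can suppress the empty allele and mimic homozygosity. Droplet digital PCR against a single-copy reference is the best fallback.

You may salvage existing data by comparing each site only with itself across trees, normalising to shared insertions of known dosage and calibrating on known hemizygotes. Shearing and counting unique molecules improves this, but I would still confirm the calls.

If Ac transposase is present, some weak sites could also be somatic insertions or partly excised, and excision can give a homozygote an empty-site band. Compare separate branches, sequence that band for footprints, or use progeny lacking Ac.

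Check the pedigree before ordering primers, though. Unless both parents carry the same insertion, every offspring inheriting it is hemizygous, and presence or absence is all you need.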